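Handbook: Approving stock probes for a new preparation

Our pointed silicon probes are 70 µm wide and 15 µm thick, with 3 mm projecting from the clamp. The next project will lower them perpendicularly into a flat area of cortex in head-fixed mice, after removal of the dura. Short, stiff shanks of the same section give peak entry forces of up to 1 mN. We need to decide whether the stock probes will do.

1. Decide whether the tissue will hold the tip in place, because this changes the buckling load eightfold. On a curved, mobile ganglion or nerve with a tough sheath, the tip can skate or the target can roll, which calls for the fixed-free length factor, K = 2. Here the probe meets flat, stable cortex squarely, so use the usual fixed-pinned factor, K = 0.7.

2. Calculate the second moment of area in the thin direction, since the shank bends most easily that way. With width w and thickness t, I = wt³/12 = 1.97 × 10⁻²⁰ m⁴.

3. Find the load the shank can carry from P = π²EI/(KL)². With E = 169 GPa and L = 3 mm, this is about 7.4 mN.

4. Approve the stock probes. A sevenfold margin leaves room for force scatter and fabrication tolerance, and a thicker shank would displace more cortex.

5. Watch the first insertions under the microscope to confirm that the probes enter without bowing.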